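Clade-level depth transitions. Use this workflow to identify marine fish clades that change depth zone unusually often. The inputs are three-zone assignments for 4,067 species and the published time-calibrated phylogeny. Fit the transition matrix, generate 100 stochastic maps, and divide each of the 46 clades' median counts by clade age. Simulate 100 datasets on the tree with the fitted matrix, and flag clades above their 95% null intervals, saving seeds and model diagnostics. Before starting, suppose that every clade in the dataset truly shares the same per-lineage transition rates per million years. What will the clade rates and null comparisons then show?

I expect a clade's transition count to be roughly the per-lineage rate times its summed branch length. Dividing by age leaves that rate multiplied by the average number of lineages. Taking an illustrative rate of 0.01 per million years, two 40-million-year-old clades with 300 and 3,000 million years of branches would have about 3 and 30 transitions. Their clade rates would be 0.075 and 0.75, a tenfold difference with identical biology.

Does that fool the comparison? The simulations run on the same tree, so the larger clade also gets ten times the opportunity in its null. Provided observed and simulated counts are both divided by age, age cancels and richness is accounted for.

I also wonder about dating errors. A 20% error in the age divisor changes both sides equally, and stretching the whole tree is absorbed by the fitted matrix. Only clade-specific distortion of branch lengths matters. With 30 expected transitions, counting noise alone gives a 95% range of roughly 35% either way, and variation in ancestral zone widens it. Local dating errors would need to be about that large to create flags routinely. They might tip a borderline large clade, but are unlikely to dominate.

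Finally, map medians are pulled towards the model's expectation where the tips are uninformative. Comparing them with fully known simulated counts should therefore be somewhat conservative. Mapping the simulated tips in the same way would remove that mismatch.

I therefore expect clade rates to vary widely, mostly rising with richness, while their null intervals rise with them. Nearly all clades will fall inside. About one of the 46 should exceed the upper limit of a central 95% interval by chance, with zero to three unsurprising. The flagging works as intended, provided the age-divided values aren't themselves read as per-lineage rates.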